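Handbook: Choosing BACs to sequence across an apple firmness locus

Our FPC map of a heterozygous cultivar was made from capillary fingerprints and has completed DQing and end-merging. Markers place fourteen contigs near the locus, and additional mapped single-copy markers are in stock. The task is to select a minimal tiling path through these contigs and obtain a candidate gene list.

Usually one checks weak merges and picks clones, but chimeras from the initial build can survive the DQer and contribute unrelated genes.

1. Calculate Q clones divided by total clones, and prioritize contigs from about 20% upward, because these are suspect.
2. Test markers along them, since surviving 1e-60 does not establish correctness.
3. Before tiling, split only where two or more clones anchor to each of two separate regions, because single clones mislead.
4. Compare with random low-Q contigs, as this warning sign has performed inconsistently between labs.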